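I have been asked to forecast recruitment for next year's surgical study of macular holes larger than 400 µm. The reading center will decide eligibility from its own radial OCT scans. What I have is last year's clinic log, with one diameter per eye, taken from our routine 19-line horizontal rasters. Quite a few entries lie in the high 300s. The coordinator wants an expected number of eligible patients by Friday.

If I simply count entries above 400 µm, I will probably forecast too few. Radial sizing takes the narrowest gap in the widest meridian, and our horizontal lines usually miss that direction. I will add 45 to 50 µm to each entry and recount, since holes logged at about 360 to 400 µm are likelier than not to qualify. I will send that estimate with the raw count as a conservative figure. The offset is not well established across devices, so I should check the mean difference in any eyes we scanned both ways.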